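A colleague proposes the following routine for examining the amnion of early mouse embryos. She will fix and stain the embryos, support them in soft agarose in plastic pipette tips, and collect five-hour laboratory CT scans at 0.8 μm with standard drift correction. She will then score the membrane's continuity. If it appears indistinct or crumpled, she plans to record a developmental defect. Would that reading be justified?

Check for a scanning artefact before scoring any defect. In chick embryos in cocoa butter, unshielded tubes can worsen blur and membrane collapse, and drift correction cannot restore shape. For mouse tissue in agarose, that is a risk to test.

Scan two spares with and without three layers of aluminised Mylar (about 120 μm total), in opposite orders. Use the wrapped exposure and drift correction throughout. Adopt the wrap if sharpness and signal improve both times. Since it cannot reverse preparation damage, score only defects also visible in confocal images taken before CT preparation.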